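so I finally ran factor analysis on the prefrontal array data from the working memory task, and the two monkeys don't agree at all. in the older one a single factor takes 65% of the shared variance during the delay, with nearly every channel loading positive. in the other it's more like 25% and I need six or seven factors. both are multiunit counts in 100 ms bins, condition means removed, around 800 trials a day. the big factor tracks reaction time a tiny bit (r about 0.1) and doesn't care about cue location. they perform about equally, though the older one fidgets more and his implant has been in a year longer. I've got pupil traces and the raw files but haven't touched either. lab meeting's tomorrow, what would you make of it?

My bet is that the older monkey has a global signal sitting on top of otherwise similar activity. A factor that loads positively everywhere, ignores the cue and barely predicts reaction time isn't good evidence for different working memory codes. I'd consider three causes, in this order.

1. Movement, reference noise or other shared background voltage could be adding threshold crossings everywhere, which fits the fidgeting and the older implant. Open the raw data for the ten highest-scoring trials and ten typical ones, and look for muscle bursts and odd waveforms. Even if waveforms look normal, check in both monkeys how often crossings coincide between channels within ±0.5 ms (chance is about 3% at 30 spikes/s). If there's a widespread excess, apply a median reference. That can leave shared background behind, so also whiten the voltages across channels (ZCA, with covariance from spike-free data), then re-threshold and refit, treating both animals alike. Check that coincidences fall while rates and waveforms hold, since losing spikes also lowers correlations.

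2. It could be real activity related to arousal or movement, which is common in cortex. You'd expect normal waveforms, correlations spread over tens of milliseconds or longer with no sharp peak at zero lag, and some relationship with pupil. Correlate each trial's mean factor score with baseline pupil, and plot it across the session. If it drifts slowly, detrend and refit. A pupil correlation alone won't exclude artefact, since fidgeting also dilates the pupil.

3. The older array may have poorer isolation. Multiunit channels that pool more small neurons emphasise whatever those neurons share. Compare spike amplitudes and rates between monkeys, then refit using the best channels, matched for number and rate.

Tonight I'd do the raw data and coincidence checks, the pupil plot and a comparison of the remaining shared variance with the leading factor set aside in both animals. Show absolute variance as well as percentages, because one large factor shrinks everything else's share. If he then needs five or six factors too, the monkeys largely agree. Leave the reprocessing until after the meeting.

Tomorrow, I'd say that one animal has a large, cue-independent common fluctuation, that you're testing whether it's recording noise or brain state, and that with two monkeys you can't separate animal from implant age.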